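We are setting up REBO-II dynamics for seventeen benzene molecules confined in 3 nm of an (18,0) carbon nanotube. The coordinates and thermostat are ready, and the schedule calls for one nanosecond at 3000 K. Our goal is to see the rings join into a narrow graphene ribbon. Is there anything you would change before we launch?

The same hydrogen that prevents rings from joining also keeps a finished ribbon flat. Stock parameters therefore stall, while aggressive C–H weakening favors cages. Aim between them, near 3.8 eV per bond, by moving the C–H attraction's exponent from 1.4344 to 1.54 Å⁻¹, with all hydrogen free to reattach. There is little margin, so step through 1.50–1.57 by 0.01. Take the value combining many hexagons, good planarity and about 0.3 attached hydrogens per guest carbon. Go higher if hydrogen-rich fragments remain, and back off if edges lose their caps and curl.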